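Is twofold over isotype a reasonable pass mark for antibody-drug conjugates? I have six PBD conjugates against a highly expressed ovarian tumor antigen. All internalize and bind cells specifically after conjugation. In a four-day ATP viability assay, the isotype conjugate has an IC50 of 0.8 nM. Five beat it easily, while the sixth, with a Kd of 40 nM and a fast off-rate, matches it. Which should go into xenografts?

Best answer: Advance all six on their binding and internalization, because even a twofold cutoff could discard your best conjugate. At the isotype's IC50, the sixth has an occupancy of C/(C + Kd) = 0.8/40.8, about 2%, so background killing hides its targeting. In animals, it may penetrate further and clear more slowly than tight binders.

Evidence for this is limited, so test it. Compare equimolar doses at matched loading, include the isotype, and step down threefold until candidates separate. Follow circulating antibody for at least three weeks and regrowth for six to seven. Choose on durable low-dose control and tolerability.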